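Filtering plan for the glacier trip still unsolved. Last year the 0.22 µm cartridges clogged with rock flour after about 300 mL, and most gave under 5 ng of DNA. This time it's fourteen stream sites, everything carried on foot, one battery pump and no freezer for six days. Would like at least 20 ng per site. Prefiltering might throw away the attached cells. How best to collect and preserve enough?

I'd keep the rock flour as part of the sample: let it settle, filter the water above it, and preserve both fractions. Last year's yield implies well over 1.2 L for 20 ng, so aim for 4 to 5 L per site. Extraction may matter as much as volume, because DNA binds strongly to fine minerals.

1. Collect into clean collapsible bags and stand them somewhere cold and shaded for about two hours, keeping the time consistent. The finest flour will stay suspended.

2. Pump from just below the surface through a 0.22 µm PES cartridge, changing it when flow falls to a drip. Budget three per site and record the volumes.

3. Transfer the settled slurry to 50 mL tubes, settle again and decant. Add at least three volumes of DNA/RNA Shield to compact sediment, or use the concentrate for watery slurry.

4. Push the water out of each cartridge with an air-filled syringe, add about 2 mL of Shield and cap both ends. Six days unfrozen is fine, and 500 mL should cover the trip. Longmire's buffer is cheaper, but precipitates in the cold.

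5. Extract the preservative too, since cells lyse into it. Bead-beat membranes and sediment with a phosphate-containing buffer to limit adsorption, elute in 30 to 50 µL and measure by Qubit. Pool the fractions in proportion to the water they represent.

Before leaving, spike a known quantity of cells onto rock flour, or similar fine silt, store it for six days and compare recovery with cells alone. That shows whether adsorption is the main loss. Time the settling and test battery life as well.

If settling barely helps, put a 3 to 5 µm prefilter upstream and preserve and extract it too, so the attached cells are kept. This is also better when you can't wait at a site.

Carry three field blanks, plus 60 mL syringes and a caulking gun as a backup pump. Sites that still fall short are usable, as low-input library kits work with about 1 ng.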